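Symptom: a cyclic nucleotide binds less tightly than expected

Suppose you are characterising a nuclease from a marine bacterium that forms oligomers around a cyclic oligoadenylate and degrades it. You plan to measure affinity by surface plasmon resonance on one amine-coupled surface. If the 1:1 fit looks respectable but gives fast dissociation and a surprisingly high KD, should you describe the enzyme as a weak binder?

Treat that KD as unchecked. With Sulfurihydrogenibium CalpL and cyclic tetra-adenylate, dense amine coupling lets adjacent molecules assemble and cleave the ligand. Departing products are fitted as dissociation, and affinity appears about 50-fold weaker. Whether your enzyme does the same is unsettled, but it assembles to cleave, so surface density is the first thing to examine.

Obtain a non-cleavable analogue, such as the 2′-fluoro version, and confirm its resistance by HPLC. Run both ligands over one dense and one sparse surface, double-reference, and fit 1:1.

A shift in both KDs calls for a look at mass transport or avidity. If neither moves, accept the KD when the two agree, and otherwise test for density-independent cleavage or altered analogue binding.

The result to expect from cleavage by neighbours is that only the native KD drops on the sparse surface. On seeing that, keep halving the coupling concentration on fresh surfaces until the native KD stops dropping, and report this plateau together with the analogue's KD.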